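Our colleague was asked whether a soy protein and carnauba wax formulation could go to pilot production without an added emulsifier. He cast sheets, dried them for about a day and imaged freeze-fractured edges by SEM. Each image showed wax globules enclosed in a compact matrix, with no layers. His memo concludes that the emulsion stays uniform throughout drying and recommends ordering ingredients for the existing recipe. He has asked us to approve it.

Approval should wait, because these images cannot establish emulsion stability. The globules prove that some wax stayed inside, but they do not account for all of it. A metal-coated fracture shows mainly the shape of the break, and a break can run through wax-rich and protein-rich material without revealing a boundary. A sheet with wax concentrated on both faces could have produced the same pictures.

The essential addition is a stained cross-section. He should color the carnauba wax with Sudan III before emulsifying and repeat the casting under identical conditions, including a wax-free sheet. He should then section both and examine them at roughly 200× with differential interference contrast optics. A dye-rich band along either edge, with no counterpart in the control, indicates segregated wax. The lower edge deserves equal attention, since its band can be the thicker one even when the wax creams upward.

Three further checks complete the work:

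1. He should leave a tube of dyed emulsion at the drying temperature for at least as long as the sheets take to dry. A colored cream layer would warn of separation.
2. He should image the upper and lower faces separately by SEM at about 1000–2500×, looking for porous crust or irregular deposits on protein particles. Patchy coverage makes several fields necessary.
3. He should measure contact angle, gloss and water vapor permeability against the control. A duller, less wettable, less permeable sheet is consistent with surface wax, although roughness and lipid chemistry also affect these properties.

Surface infrared is no shortcut, as a distinct wax carbonyl peak can be absent despite layering.

If bands accompany the globules, the memo should report partial stratification with some dispersed wax and reconsider an emulsifier, finer droplets or faster drying. If stain spans the thickness and the surfaces agree, he can call the sheet dispersed. Hidden layering rests on limited, qualitative evidence, so these checks should come before any recipe change.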